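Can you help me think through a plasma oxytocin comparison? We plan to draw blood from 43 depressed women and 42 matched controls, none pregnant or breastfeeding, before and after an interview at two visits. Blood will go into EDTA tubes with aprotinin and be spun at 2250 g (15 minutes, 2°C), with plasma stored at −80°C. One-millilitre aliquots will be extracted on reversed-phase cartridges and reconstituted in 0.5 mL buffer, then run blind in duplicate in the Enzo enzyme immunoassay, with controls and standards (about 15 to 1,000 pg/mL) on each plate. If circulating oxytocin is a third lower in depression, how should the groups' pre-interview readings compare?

Let's start with how much hormone reaches the well. In women who are neither pregnant nor breastfeeding, extracted plasma typically contains roughly 1 to 5 pg/mL of oxytocin. We go from 1 mL to 0.5 mL, so even perfect recovery gives us only 2 to 10 pg/mL. If we put controls at 3 and patients at 2, the extracts contain 6 and 4, against a lowest standard of about 15.

Could the cartridges be removing too much? They do remove most of the signal seen in raw plasma, but much of that is interference, perhaps alongside some protein-bound hormone. Recovery of free peptide is usually good. Losses make our shortfall worse, but eliminating them wouldn't rescue us, and skipping extraction would give us larger numbers that we couldn't interpret as oxytocin.

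How far short are we? For the average patient just to reach the lowest standard, we need 7.5 pg/mL in her plasma, implying about 11 in controls before any losses. That is several times what we expect. Below that standard, the competitive curve is nearly flat, so a 2 pg/mL difference is easily swamped by noise and residual matrix effects.

So we should expect most pre-interview readings in both groups to fall below the quantifiable range, looking similar even if the one-third reduction is real. We should pilot roughly ten- to twentyfold concentration, such as 4 mL into 0.25 mL, checking recovery and parallelism, or use an assay validated to around 1 pg/mL.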